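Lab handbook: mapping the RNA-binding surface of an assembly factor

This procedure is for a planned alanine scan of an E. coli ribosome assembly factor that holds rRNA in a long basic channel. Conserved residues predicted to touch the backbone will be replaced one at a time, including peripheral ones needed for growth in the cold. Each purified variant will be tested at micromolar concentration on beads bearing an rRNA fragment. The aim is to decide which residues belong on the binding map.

1. Begin by predicting near-normal bands for single peripheral substitutions. Recovery can stay high even when a mutation is very damaging in cells, presumably because neighbouring contacts compensate.

2. Run every variant beside wild type, with identical RNA, buffer, concentrations and washes. Laboratories disagree on how such mutants behave, so the prediction needs testing on our bench.

3. Include RNA-free beads for each protein, and quantify eluate relative to input. This separates RNA-dependent recovery from stickiness and unequal loading.

4. Score a band that resembles wild type and exceeds background as "binding largely retained in this assay". Keep the residue as a candidate, since a real contact can be lost with little change in the band.

5. Measure Kd by gel-shift titration before ranking affinities. Saturation conceals differences: with 1 µM protein and 2 µM sites, a shift from 10 to 100 nM lowers calculated binding only from about 99% to 92%.

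6. Reserve "non-binding" for variants recovered at background, since poor growth does not establish it. Send variants with strong bands and growth defects for titration before drawing the map.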